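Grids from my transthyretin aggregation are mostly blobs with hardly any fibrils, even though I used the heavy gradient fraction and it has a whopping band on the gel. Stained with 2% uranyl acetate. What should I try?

Try removing the gradient medium first. Sucrose and similar solutes stain badly, making blobs and hiding fibrils. The blobs could also be real, since a strong band in a heavy fraction fits amorphous aggregate just as well.

1. Adsorb 3 to 5 µL for a minute on a freshly glow-discharged grid, touch it to three to five drops of water, then stain for 30 to 60 seconds. For very dense fractions, dialyze into reaction buffer first. Make a grid of matching protein-free gradient solution by your old method, since blobs there identify an artifact.
2. If blobs survive washing, suspect the aggregation conditions. Transthyretin around pH 4.4 commonly forms amorphous clumps and short, curly protofibrils, which can still bind ThT. Longer incubation may help, but long, straight fibrils usually need another route, such as limited proteolysis with agitation of a susceptible variant like S52P.
3. Look at the unfractionated reaction and any gradient pellet too. Fibrils there mean you picked the wrong fraction or spun them through it. If you see dense clumps with fibrous edges, sonicate briefly and dilute tenfold.
4. If your buffer contains phosphate, exchange it for acetate or HEPES, because it precipitates uranyl. Spin or filter the stain as well.

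Small round blobs that persist could be dense oligomers, which can share the fibril layer with synuclein, though transthyretin may differ. To check, spin unsonicated reaction in plain buffer at 100,000g for 30 minutes to pellet fibrils, run the supernatant on the gradient, and compare its heavy fraction with the pellet by EM.

With only one session, prioritize the washed fraction, the blank and the unfractionated reaction.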